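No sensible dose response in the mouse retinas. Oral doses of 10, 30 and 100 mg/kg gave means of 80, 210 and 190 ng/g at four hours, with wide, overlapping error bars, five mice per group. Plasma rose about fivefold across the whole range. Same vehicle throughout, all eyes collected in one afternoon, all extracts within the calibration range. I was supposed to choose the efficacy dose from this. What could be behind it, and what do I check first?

My best bet is sampling noise hiding a modest rise. Plasma rose only fivefold, and with five mice and wide scatter, 210 and 190 don't establish a plateau. First plot each mouse's retina against its own plasma, marking sample weight and collection order.

- Dissection or weighing error is likeliest, since a mouse retina weighs only about 3 mg. Look for extreme values in unusually light, bloody or pigmented samples. Normalise leftover homogenate to protein, and pool both retinas next time. If high values track pigment, briefly fixing the eye may give cleaner separation. Ninety minutes in 10% formalin suits rats, but check timing and drug recovery in mice against fresh fellow eyes.
- Timing could contribute if groups were collected in sequence. Check actual time since dosing and delay to freezing, then stagger dosing and interleave groups.
- Absorption may be flattening or slowing at the top dose. If plasma also barely rises from 30 to 100 mg/kg, improve the formulation or split the dose.
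- Retinal uptake or binding may saturate. Believe this only if clean samples stay flat while plasma climbs.

I wouldn't choose the dose from these means. Repeat 30 and 100 mg/kg with about eight mice per group at four hours and at trough, then compare estimated unbound retinal levels with potency. If you can't repeat, take both doses into the efficacy study, tolerability permitting, and collect retinas there.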